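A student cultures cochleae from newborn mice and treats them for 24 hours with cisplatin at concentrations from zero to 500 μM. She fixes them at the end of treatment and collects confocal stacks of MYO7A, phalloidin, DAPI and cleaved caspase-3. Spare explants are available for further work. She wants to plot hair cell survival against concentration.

**Why would counting MYO7A-positive cells distort her plot?**

At 500 μM, expect most hair cells to remain but show almost no MYO7A, probably because protein synthesis is suppressed. She could record nearly total loss where there is hardly any. Real loss climbs until roughly 250 μM and then falls away.

**What should she count?**

She should count each phalloidin-labeled bundle or cuticular plate with an intact nucleus beneath it, whether or not MYO7A is visible. Vacant positions are missing cells, and nuclear fragmentation or cleaved caspase-3 marks dying ones. Side views keep apoptotic supporting cells out of that tally. She should plot cells per 100 μm from equivalent regions and graph MYO7A intensity separately.

**How can she confirm that the faint cells were alive?**

She can treat spare explants identically and then give them 24 hours in drug-free medium. Staining should return almost completely, with normal nuclei and unchanged structural counts. This check matters because the evidence is limited to short cultures of the neonatal basal turn.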